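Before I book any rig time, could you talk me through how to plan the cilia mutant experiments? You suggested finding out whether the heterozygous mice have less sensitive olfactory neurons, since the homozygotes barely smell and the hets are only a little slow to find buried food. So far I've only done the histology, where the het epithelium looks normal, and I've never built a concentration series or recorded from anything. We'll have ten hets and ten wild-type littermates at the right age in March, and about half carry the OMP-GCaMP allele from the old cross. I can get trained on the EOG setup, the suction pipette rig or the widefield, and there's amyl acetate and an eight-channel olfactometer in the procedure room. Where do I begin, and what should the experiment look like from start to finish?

Begin with EOG training, and plan one amyl acetate dose-response curve per mouse. EOG is the easiest of the three, averages over many neurons and uses all twenty animals. Widefield imaging of the bulb also pools many neurons, but would leave about five per group, and calcium in their terminals can change without a change in firing. Suction recording takes months to learn, and sampling one cell at a time may miss weak responses.

1. Book four to six weeks of practice before March, with six to eight spare mice, since the preparation is terminal. Aim for repeat responses within about 15%. Include a homozygote if possible, to confirm you can see a deficit.

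2. Build the series. A common start is 5 M amyl acetate in DMSO, diluted in water to give seven tenfold steps from 0.1 µM to 0.1 M, with vehicle in channel eight. Shake the top dose well, as it won't fully dissolve. Prepare bottles daily, give each its own line and check delivery with a photoionization detector if available.

3. Use the practice mice to adjust the range so that two or three doses sit near threshold, then fix the protocol.

4. Have someone code the animals, and run littermate pairs over five to ten days. Balance sex and OMP-GCaMP status, especially if that allele replaces OMP, which itself shapes responses.

5. Record promptly from the same turbinate position in the bisected head, under humidified air. Give 100 ms puffs a minute apart, ascending, two or three per dose, with longer rests at the top. Repeat a middle dose to check rundown, keeping the other half of the head as backup.

6. Compare the concentration needed to reach a preset amplitude, counting each mouse once. Also report maximum response, kinetics and EC50 if the curve plateaus. Ten per group only reliably detects about 1.3 standard deviations.

A rightward shift supports lower sensitivity. Uniformly smaller responses could mean shorter or fewer cilia, which routine histology misses, so save tissue for acetylated tubulin staining. Overlapping curves argue against a large peripheral deficit, and I'd then repeat the behavior before investing in suction recordings.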